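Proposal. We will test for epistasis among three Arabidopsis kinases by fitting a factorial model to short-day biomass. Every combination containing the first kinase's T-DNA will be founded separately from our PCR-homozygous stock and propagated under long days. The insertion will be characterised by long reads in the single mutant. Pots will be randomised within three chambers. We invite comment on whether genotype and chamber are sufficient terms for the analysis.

Review. Shelf position would be most reviewers' concern, but randomisation within chambers deals with it.

My concern is that the model treats an allele as one identical factor across separately founded families. A label assigned by a narrow assay can cover several inherited states, and when families fix different ones, the model attributes their effects to whichever terms distinguish those families.

Thus a duplication beside the first insertion, carried by just one combination, could emerge as a significant interaction between kinases that act independently. Its sign cannot be predicted.

Large flanking rearrangements can differ among lines drawn from one homozygous T-DNA stock, probably because such a stock is not always uniform. How often is unknown, but PCR and long-day propagation can both miss them, and sequencing the single mutant validates that line alone.

Please schedule long reads for every compared line, from the seed to be used, before fixing the model. Assemble the locus line by line, and examine median-normalised depth over several hundred kilobases each way, where 1.5 or 2 would signal duplication. A variant confined to one genotype cannot be separated from it by adding a covariate, so allow time to rebuild that combination with an independent allele of the first kinase.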